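Can a clean result conceal something abundant? In reptile blood, PCR primers designed for the parasite Hepatozoon prefer certain relatives when both are present. The resulting sequence shows only the relative, and mixed infections go uncounted. A detection method can have preferences that its output never displays.

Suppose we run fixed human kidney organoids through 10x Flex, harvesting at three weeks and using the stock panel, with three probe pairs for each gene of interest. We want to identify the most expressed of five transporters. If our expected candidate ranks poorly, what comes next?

This comparison relies on different sequences being detected equally well. Whenever they aren't, the disfavoured ones lose ground regardless of sequencing depth. Our probes stand in for the primers, so a transporter with weak probes could be wrongly dismissed. The parasite needs a second test, whereas our separate probe readings already exist.

Within a gene, Flex probes can vary over a hundredfold, and one can account for almost all counts. Why remains untested. Proceed as follows.

1. Open the raw probe-by-barcode matrix and retain real cells.
2. Calculate per-probe means, including zeros and pooling conditions.
3. Divide each by its gene's highest mean, distrusting barely detected genes.
4. Confirm that the dominant probe marks the expected cell types.
5. Consider dropping probes below 0.2, averaging the survivors per cell, and then normalising.
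6. Report this ranking beside the default one, because the adjustment has no demonstrated accuracy advantage.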